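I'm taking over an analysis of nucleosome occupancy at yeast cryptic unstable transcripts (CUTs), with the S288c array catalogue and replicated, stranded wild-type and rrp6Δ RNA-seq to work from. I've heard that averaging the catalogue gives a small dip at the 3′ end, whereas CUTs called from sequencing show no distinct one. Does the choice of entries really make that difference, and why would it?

Yes, it does. About a fifth of the array entries aren't recovered by RNA-seq, and they carry most of the dip. Why they carry it is less certain. Collectively they are expressed comparably in wild type yet gain little when Rrp6 is lost, so I'd bet that many simply aren't CUTs, though more sharply located ends or nearby genes remain possible explanations. Some could be real CUTs that the calling misses.

I need to separate the groups myself. I'll calculate (rrp6Δ + 1)/(wild type + 1) from normalised, replicate-averaged coverage, segment it for roughly twofold or greater elevation, and clean up the calls. An overlap of 25% of either length on the same strand will confirm an entry. Then I'll plot each group around both ends, repeating with independently mapped 3′ ends and again without entries near gene ends.

A flat confirmed profile could be a consequence of Nrd1-Nab3-Sen1 termination, or just of scattered ends smearing out a real dip. If I get one, I'll write "no well-defined 3′ depletion" and report the unconfirmed entries on their own.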